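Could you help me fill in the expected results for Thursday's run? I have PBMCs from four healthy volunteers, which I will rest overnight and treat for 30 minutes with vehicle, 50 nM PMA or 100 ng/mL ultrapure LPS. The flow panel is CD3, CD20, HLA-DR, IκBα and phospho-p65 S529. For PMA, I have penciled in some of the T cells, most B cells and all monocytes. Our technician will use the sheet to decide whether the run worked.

Change your PMA row to read essentially all T cells, essentially all B cells and no robust monocyte response. A partial T cell response sounds plausible because cytokine protocols pair PMA with ionomycin, but protein kinase C activation is enough for early NF-κB signaling. Your draft could lead the technician to accept poor T cell stimulation and reject normal monocytes.

1. Under LPS, enter a strong monocyte response and none in T or B cells.
2. Stimulate each volunteer's three tubes in a 37°C water bath.
3. Add ten volumes of fixative for 10 minutes at 37°C, permeabilize in methanol-based buffer on ice for 30 minutes, then block and stain.
4. Gate T cells on CD3 and B cells on CD20, and approximate monocytes as the remaining HLA-DR-positive cells.
5. Overlay each gate on its vehicle counterpart. Responding peaks should move left for IκBα and right for S529, although they may still overlap vehicle.

Have the technician check the reagent, bath and fixation if many T cells remain behind. Donor variation is not well characterized, so confirm the sheet with a pilot.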